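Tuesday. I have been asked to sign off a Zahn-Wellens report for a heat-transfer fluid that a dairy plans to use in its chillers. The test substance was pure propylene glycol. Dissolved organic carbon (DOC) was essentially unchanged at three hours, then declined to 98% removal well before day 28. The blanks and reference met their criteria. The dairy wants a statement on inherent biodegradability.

Could the carbon simply have moved onto the sludge? That worries me with polymers and sorbing chemicals, where fragments can bind long after the three-hour sample and I would need oxygen uptake from the same bottles. But this is propylene glycol, a small, water-miscible molecule of low volatility. Neither it nor its simple metabolites sorb appreciably, so there is no plausible store of bound residue. The usual interpretation holds, and extra respirometry is unnecessary. I will report 98% DOC removal and sign it off as inherently biodegradable.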